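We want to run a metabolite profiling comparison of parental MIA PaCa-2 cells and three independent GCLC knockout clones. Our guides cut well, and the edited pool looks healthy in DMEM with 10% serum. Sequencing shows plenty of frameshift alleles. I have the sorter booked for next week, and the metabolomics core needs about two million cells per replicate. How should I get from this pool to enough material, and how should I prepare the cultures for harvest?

Your profiling depends on the true nulls surviving cloning. The healthy pool does not guarantee that, because wild-type neighbours partly rescue them.

It is tempting to add a ferroptosis inhibitor, since GPX4 uses glutathione (GSH). However, GCLC-null pancreatic cancer cells die largely by apoptosis, so that misses the main cause of death. GSH ethyl ester cannot be assumed to refill their pool either. Plain GSH alone can support about four days of growth yet give almost no colonies.

1. Make medium with **3 mM reduced GSH plus 100 µM β-mercaptoethanol**. For 100 mL, dissolve 92 mg of GSH freshly in water, filter-sterilise it, and add it with 182 µL of 55 mM β-mercaptoethanol.
2. Switch the pool now, sort into this medium, and keep both additives throughout expansion. Starting early and feeding every two to three days are sensible but untested precautions.
3. Keep the small, late colonies, since nulls grow poorly even when supplemented.
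4. Confirm each clone by sequencing and immunoblotting.
5. Grow the parental cells in the same medium, so that genotype is not confounded with supplementation. Wash thoroughly before extraction to remove external GSH. Expect intracellular GSH to remain depleted in the knockouts.

Results differ between labs, and these doses are not established optima, so check one clone before you harvest. Withdraw the supplements and follow viability and BODIPY C11 oxidation for 96 hours with no addition, the combination, 10 µM vitamin E or 20 µM Q-VD-OPh, alongside a ferroptosis-positive control. Expect full survival with the combination, partial rescue with Q-VD-OPh and none with vitamin E. If lipid peroxides rise and vitamin E rescues, add ferroptosis protection.

If the core prefers another medium, first seed 1,000–3,000 knockout cells per 60 mm dish and compare its colonies with those in the combination at days 10 and 17.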